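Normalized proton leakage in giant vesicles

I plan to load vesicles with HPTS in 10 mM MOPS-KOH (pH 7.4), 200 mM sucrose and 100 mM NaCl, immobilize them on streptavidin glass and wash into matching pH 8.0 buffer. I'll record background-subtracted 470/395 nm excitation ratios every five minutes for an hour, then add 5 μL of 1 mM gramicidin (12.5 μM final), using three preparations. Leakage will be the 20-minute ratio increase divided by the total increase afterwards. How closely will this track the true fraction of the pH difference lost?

The signal begins with trapped HPTS, which is highly charged and stays inside. Modest dye loss or bleaching largely cancels in the ratio. Protons leaving during the wash would be missed, however, so the first reading must follow promptly. A one-minute delay matters little for leakage over tens of minutes.

The endpoint requires complete equilibration. Gramicidin conducts protons and monovalent cations, and 100 mM sodium on both sides amply balances the few millimolar of protons released by MOPS. Its channel excludes HPTS, and roughly 1% solvent should be tolerated, so the plateau should represent pH 8.0.

The last step converts ratio into pH. The deprotonated fraction of HPTS begins to saturate above its pKa of about 7.3, but the falling 395 nm denominator offsets this. Over only 0.6 units, the remaining curvature is modest: a true loss of 50% would read as roughly 40–50%, depending on the optics.

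The normalized value should therefore track the true fraction reasonably closely, probably within about ten percentage points and slightly low. The denominator should run from the initial ratio to the post-gramicidin plateau. A short calibration between pH 7.4 and 8.0 would remove the residual curvature if greater accuracy is needed.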